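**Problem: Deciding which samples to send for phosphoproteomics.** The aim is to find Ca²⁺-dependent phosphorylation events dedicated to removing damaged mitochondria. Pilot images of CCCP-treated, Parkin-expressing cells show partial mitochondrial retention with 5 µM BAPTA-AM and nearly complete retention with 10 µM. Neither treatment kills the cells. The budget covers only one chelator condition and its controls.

**Solution:** The usual choice is the strongest nontoxic dose, but 10 µM can stall general autophagy, potentially filling your list with sites unrelated to selective mitochondrial removal. Before submitting samples, test vehicle and 2.5, 5 and 10 µM, with and without CCCP. Incubate paired wells with or without 200 nM bafilomycin A1 for about 2 h. The bafilomycin-induced gain in loading-normalized LC3-II is the flux. Submit a dose that slows clearance while keeping this gain near vehicle. If none qualifies, chelation cannot isolate the events you want.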